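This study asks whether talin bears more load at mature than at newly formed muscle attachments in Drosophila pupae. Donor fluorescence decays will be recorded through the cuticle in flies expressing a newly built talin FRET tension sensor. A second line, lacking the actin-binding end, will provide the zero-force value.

The proposed zero comes from an untested truncation. Such controls generally read shorter than their sensors, but some nuclear envelope controls read longer, making subtraction misleading. We will require matching localisation, stability across attachments, a shorter control mean, and movement of the sensor towards it when myosin is inhibited. Donor-only flies will define zero FRET. If the control fails, we will compare the force-responsive sensor between stages, with pupae as replicates.

Any fast decay will be treated as probable autofluorescence. Its lifetime will be estimated per field and fixed in attachment fits, and only the slower lifetime will be reported.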